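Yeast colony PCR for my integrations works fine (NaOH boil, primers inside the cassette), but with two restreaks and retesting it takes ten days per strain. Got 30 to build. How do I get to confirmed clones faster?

Switch to junction PCR straight from the transformation plate, and restreak only the positives, once. Internal primers also amplify leftover donor DNA and off-target insertions, whereas a junction band shows integration at the right locus. Expect five to six days per batch.

1. For each locus, order genomic primers 100 to 200 bp outside both homology arms. Pair them with reusable outward-facing cassette primers, keeping products under 1 kb where possible.
2. On day 0, transform 10 to 15 strains in parallel, or all 30 if you can manage the plates.
3. On day 2 or 3, pick six to eight large, isolated colonies per strain. Streak each on a selective sector and put the remainder into your NaOH boil, in 96-well format. Screen one junction and keep two or three positive streaks.
4. On day 4 to 6, test a single colony from each for both junctions and loss of the unmodified locus, with the parent as a control. A persistent wild-type band suggests a mixed colony or another copy of the locus, so restreak or discard those, unless you want heterozygotes.
5. Start cultures from those same colonies that day, and freeze two independent confirmed clones the next morning. Sequence the insert where mutations would matter.

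If background growth makes picking difficult, replica plate onto fresh selection, which costs a day or so.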